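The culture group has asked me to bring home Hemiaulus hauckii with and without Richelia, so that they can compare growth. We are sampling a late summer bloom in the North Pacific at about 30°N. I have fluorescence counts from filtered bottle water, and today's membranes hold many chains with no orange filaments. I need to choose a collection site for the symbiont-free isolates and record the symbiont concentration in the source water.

The natural move is to collect here and write "symbiont-free" on the flasks. Yet almost all these cells could harbour Richelia that fluoresces red and disappears on filters. First I will sacrifice some freshly netted live chains, counting their cells on glass and gently crushing them. Viewing red emission too, I will look for trichomes tipped with a heterocyst, regardless of colour. Mean heterocysts per scored cell, multiplied by hosts per litre from my filters, gives the source concentration. The evidence comes from field material, so I will check the cultures by crushing too.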